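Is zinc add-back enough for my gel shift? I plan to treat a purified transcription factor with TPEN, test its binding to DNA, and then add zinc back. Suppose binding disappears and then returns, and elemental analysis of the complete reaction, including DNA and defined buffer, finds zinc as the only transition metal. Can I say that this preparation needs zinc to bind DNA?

Yes, you can. Zinc rescue becomes ambiguous when TPEN has other metals to take. It lowers copper and manganese in copper-loaded fibroblasts, for instance, and zinc preloading blocks its capture of copper in buffer.

Your elemental analysis covers the whole reaction and leaves TPEN no copper or manganese to remove, so a copper-selective chelator would have nothing to test. Run vehicle, TPEN and zinc add-back lanes on the same gel, with equal protein in each. If binding vanishes and returns as you suppose, report it as zinc-dependent.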